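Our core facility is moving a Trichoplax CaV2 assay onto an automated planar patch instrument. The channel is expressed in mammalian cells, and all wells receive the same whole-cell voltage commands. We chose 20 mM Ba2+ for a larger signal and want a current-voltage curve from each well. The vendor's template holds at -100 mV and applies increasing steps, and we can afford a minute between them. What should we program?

Edit the template so that every sweep goes from -100 mV to -200 mV for 50 ms, then straight to the test voltage. Without this prepulse, Trichoplax CaV2 Ba2+ currents diminish with each stimulus despite minute-long waits, distorting the curves in a way that averaging wells cannot remove. Begin with 30 s intervals. Your chips may tolerate -200 mV differently from pipettes, so monitor leak on a pilot chip. On that chip, repeat +10 mV steps with and without the prepulse to confirm that it keeps the amplitude steady.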